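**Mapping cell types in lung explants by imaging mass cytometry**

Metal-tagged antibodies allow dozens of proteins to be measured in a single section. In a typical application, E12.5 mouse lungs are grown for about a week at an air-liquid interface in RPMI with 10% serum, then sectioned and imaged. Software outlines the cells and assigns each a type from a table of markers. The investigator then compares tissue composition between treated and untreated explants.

Test every entry in the marker table on untreated explants of the final culture age before classifying cells. A table borrowed from the embryo defines mesothelium by WT1 and ALDH1A2, and often endothelium by KDR. All three can lose their usual patterns during culture, so the classifier may report cell loss where only expression has changed. Combining the two mesothelial channels does not help, since both are affected.

Include identically processed, uncultured E14.5 lung to confirm that the tagged antibodies work. Retain markers that identify the expected structures across independent control explants. EMCN, ACTA2, TAGLN and the matrix marker POSTN are the strongest candidates.

Do not require a mesothelial border on any surface. Unless controls support its markers, report that class as not assessable, omit coverage estimates and count no defect. Then classify blinded controls and amend any rule that makes them look abnormal.

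Support for these cautions is limited and qualitative, and the fate of the mesothelial cells is unknown. Shorter cultures and other media require separate validation, while freshly fixed lungs are unaffected.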